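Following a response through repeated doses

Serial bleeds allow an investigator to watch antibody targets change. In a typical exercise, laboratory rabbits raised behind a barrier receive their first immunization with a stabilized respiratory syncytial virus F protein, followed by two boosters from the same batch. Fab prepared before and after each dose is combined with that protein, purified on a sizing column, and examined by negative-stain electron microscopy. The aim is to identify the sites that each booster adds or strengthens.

The choice of imaging antigen depends on what the immune system has already seen. In subjects primed by a related strain, vaccination can recall antibodies that prefer the earlier protein. Their Fabs may detach from the vaccine antigen during purification, so samples from before and after vaccination must also be mapped on antigens from that history.

These rabbits, however, were primed and boosted with one identical protein and had no earlier exposure to a relative of it. There is no older antigen for their memory cells to prefer. The immunogen alone is therefore appropriate, and historical F proteins would needlessly consume microscope time.

The investigator proceeds in the ordinary way. About 500 µg of Fab/Fc digest is incubated with 10 µg of F for 16–20 hours at room temperature, and the purified complexes are stained promptly on a uniform schedule. After classification, occupancy is compared across each booster. New or increased sites are attributed to that dose, with the usual understanding that occupancy reflects both affinity and abundance.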